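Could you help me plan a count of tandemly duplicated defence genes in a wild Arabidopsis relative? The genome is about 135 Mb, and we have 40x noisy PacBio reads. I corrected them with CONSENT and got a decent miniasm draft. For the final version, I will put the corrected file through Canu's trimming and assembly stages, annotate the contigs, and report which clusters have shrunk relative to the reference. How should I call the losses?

Change the assembly input before calling any losses: give Canu the raw reads and let it correct them itself. Substituting CONSENT at this genome size can reduce NGA50 more than tenfold and drop about a third of the sequence, even when miniasm handles those reads well. Broken or missing clusters would then look like gene loss.

1. Run Canu's correction, trimming and assembly from the original reads.
2. Run miniasm on the original reads too, then polish. Compare this with your draft, since prior correction can also fragment miniasm assemblies.
3. For each candidate, check that total length and length in contigs over 50 kb both approach 135 Mb.
4. Choose using NGA50, misassemblies and base accuracy, remembering that real differences from the reference affect these scores. Canu may not win.
5. Annotate the chosen assembly. Accept a loss only where one contig spans the cluster and both flanks, with raw reads supporting it.

Evidence for the collapse on real reads is limited, so let your own comparison decide.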